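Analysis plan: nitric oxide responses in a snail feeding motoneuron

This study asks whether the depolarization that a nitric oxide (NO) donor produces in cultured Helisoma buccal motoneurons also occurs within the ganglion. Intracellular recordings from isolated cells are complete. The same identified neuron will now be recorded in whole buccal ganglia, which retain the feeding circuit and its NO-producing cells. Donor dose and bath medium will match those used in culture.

**Rationale.** Ongoing NO release may already saturate the response in ganglia. Comparing culture with untreated tissue cannot separate this occlusion from synaptic opposition, so the main test will be whether suppressing synthesis restores the donor's effect.

**Groups.** Ganglia will spend one to two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, or equal time in vehicle. The donor bypasses the inhibited synthase.

**Outcome.** The response is the interspike potential after application minus that before, evaluated at 30 seconds and 3 minutes.

**Primary contrast.** We will report the mean inhibited response minus the mean vehicle response, with a confidence interval. An increase toward the culture value will support occlusion.

**Supporting checks.** Both the inhibitors and a separately applied NO scavenger should make the baseline more negative. Absent recovery will prompt checks of inhibition, drug penetration, opposing input and culture-induced changes. Cadmium and low-calcium saline will not serve as circuit controls, because they can also suppress NO synthesis and its target channels.

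**Limits.** Prior support is sparse, and saturation will be inferred without measuring NO.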